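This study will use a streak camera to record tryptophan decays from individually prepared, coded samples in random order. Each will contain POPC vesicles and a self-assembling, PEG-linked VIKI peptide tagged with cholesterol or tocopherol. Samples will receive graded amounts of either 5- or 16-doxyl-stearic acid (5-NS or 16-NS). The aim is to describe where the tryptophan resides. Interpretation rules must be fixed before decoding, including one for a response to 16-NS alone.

A response confined to 16-NS will not be converted into a depth. These conjugates show that lifetime pattern in POPC while their tryptophan retains at least partial contact with water, and a different detector or sample order does not alter this.

The primary exposure measure will be the acrylamide constant Ksv with vesicles relative to that in buffer, since bilayers largely exclude acrylamide. Samples will contain 5 μM tagged or untagged peptide and either zero or 0.5 mM POPC. Intensities excited at 290 nm will be fitted against acrylamide concentration as I0/I = 1 + Ksv[Q].

The accompanying measure will be the change in emission center of mass caused by 2 mM POPC, using 10 μM peptide in 2 μM dodecyl maltoside. Both measures include free as well as bound peptide.

Binding will be scored by titrating di-8-ANEPPS vesicles with peptide and requiring a declining 455/525 nm excitation ratio at 670 nm emission, relative to solvent and free tag.

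We expect binding, a mostly conserved Ksv and redder emission. Conjugates meeting those criteria will be classified as membrane-interacting, with at least partly exposed tryptophan.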